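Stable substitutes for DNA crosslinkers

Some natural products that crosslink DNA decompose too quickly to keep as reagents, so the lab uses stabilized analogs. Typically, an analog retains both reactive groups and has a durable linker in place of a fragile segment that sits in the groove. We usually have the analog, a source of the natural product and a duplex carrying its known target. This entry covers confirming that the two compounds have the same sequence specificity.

Testing only the known target is insufficient. A recognition group may both hold a compound at that target and exclude it elsewhere, so removing the group can reverse the preference.

1. Write down what the replaced segment contributed at each site. A cationic hydrogen-bond donor, for example, favors the electronegative AT-rich minor groove and clashes with guanine amino groups. Losing both effects need not leave the sites equal, because the remaining scaffold has its own preferences.
2. Design matched duplexes with one candidate site each, since overlapping sites inflate yield. For an AT-rich target, substitute GC pairs at central, reacting and flanking positions. Include double substitutions, because single ones may be tolerated.
3. Run both compounds on every duplex. This matters most, because the analog's best substrate may be one the natural product rejects. Match pH and buffer where possible. If the natural product cannot be isolated, use producing bacteria and an isogenic nonproducer control.
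4. Choose a subsaturating exposure on each compound's best substrate, because saturation hides differences.
5. On denaturing gels, divide crosslinked intensity by crosslinked plus uncrosslinked intensity. Rank duplexes within each compound, since effective doses differ.
6. Map reacting bases by heat depurination, piperidine cleavage and mass spectrometry or sequencing gels. Include samples lacking a crosslink band, which may carry adducts on one strand.
7. Check the intact crosslinked duplex's added mass against the proposed adduct. Agreement supports its composition but cannot distinguish isomers.

Accept the substitute only if rankings and reacting bases agree, including at rejected sites.

Evidence for reversal is thin, and pH or cyclized forms of an analog could contribute. Do not presume it, particularly when the altered group makes no DNA contact.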